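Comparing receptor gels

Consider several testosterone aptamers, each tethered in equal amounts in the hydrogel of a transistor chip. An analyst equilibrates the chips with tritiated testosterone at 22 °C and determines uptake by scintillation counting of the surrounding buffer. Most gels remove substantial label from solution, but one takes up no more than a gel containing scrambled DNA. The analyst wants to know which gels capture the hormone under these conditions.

A blank result is ambiguous when a neutral hormone is detected through transistor current. That signal requires a conformational change, and at some temperatures an aptamer binds without one. This analyst, however, counted radioactivity, which reveals uptake whether or not the DNA moves.

The ordinary interpretation therefore holds. Subtract the label remaining in solution from the amount added, deduct uptake by the scrambled control, and rank the gels using replicate means. The gel matching the control shows no detectable specific binding under these conditions. No temperature series is needed to support that conclusion.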